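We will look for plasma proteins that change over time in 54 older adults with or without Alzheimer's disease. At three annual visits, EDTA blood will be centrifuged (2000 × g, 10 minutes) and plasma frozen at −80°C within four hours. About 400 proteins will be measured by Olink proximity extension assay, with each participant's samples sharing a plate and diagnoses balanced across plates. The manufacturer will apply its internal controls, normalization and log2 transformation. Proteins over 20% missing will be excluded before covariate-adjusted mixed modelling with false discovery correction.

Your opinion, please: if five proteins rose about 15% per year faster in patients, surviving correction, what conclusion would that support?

The proximity extension assay was developed for plasma and serum. It relies on soluble proteins with intact paired epitopes and a matrix that permits DNA extension and amplification. Frozen EDTA plasma from older adults has these properties: dilution makes the EDTA harmless, and internal controls monitor inhibition.

Handling is one possible source of error. A delay of up to four hours and a single spin allow platelet and leukocyte proteins to enter the measurement. To mimic this result, however, handling would have to diverge progressively between diagnoses across visits. Random variation adds noise, and a constant group difference shifts the intercept. Nothing described suggests such a divergence.

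Storage time also tracks visit number, but drift shared by both groups falls into the common time effect. Keeping each participant on one plate likewise removes plate offsets from individual slopes. The observed difference is about 0.20 log2 units per year, or roughly 32% across the two years separating the first and third visits, and these shared effects are unlikely to produce it.

Provided the corrected test is the diagnosis-by-time interaction, the result supports the conclusion that relative plasma levels of these five proteins rise faster in people with Alzheimer's disease than in controls in this cohort, after adjustment for the modelled covariates. They are candidate longitudinal markers associated with the disease. The finding does not establish that they cause it, originate in the brain or predict an individual's decline.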